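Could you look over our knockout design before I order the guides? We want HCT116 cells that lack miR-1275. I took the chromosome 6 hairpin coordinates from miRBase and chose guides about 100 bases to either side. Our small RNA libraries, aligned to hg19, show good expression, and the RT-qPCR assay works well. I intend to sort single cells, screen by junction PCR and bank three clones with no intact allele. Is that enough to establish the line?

Add one essential test: measure mature miR-1275 in each clone before calling it negative. This microRNA also matches a transcript from the ribosomal DNA (rDNA) spacer promoter. Most rDNA is missing from hg19, and your guides will leave hundreds of repeats intact.

1. Search T2T-CHM13 with the mature sequence. The hairpin's flanks could make you miss other sources.
2. Realign your raw reads with multimappers retained and rDNA filters off.
3. Compare the candidates in strand-specific PRO-cap and PRO-seq data, looking for matching boundaries and reads that extend into distinguishing sequence.
4. Make the deletion and confirm it by sequencing.
5. Run RT-qPCR on clones and parental cells together, with a synthetic RNA pool lacking miR-1275 as the blank.

Your design may well work. Transcription of the repeats does not prove that they supply mature RNA, and deleting the annotated gene can abolish the signal. The evidence is thin and varies between laboratories, so let your own cells decide. Bank clones as negative if they read at blank level, and investigate any signal that remains.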